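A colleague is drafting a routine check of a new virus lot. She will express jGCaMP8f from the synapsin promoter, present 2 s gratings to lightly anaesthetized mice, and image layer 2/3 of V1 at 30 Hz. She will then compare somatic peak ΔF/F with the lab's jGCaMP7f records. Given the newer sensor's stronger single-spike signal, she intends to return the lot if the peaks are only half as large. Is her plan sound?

Normal 8f expression in this preparation produces smaller grating peaks than 7f, at roughly 0.4 times the 75th-percentile value across all cells. The single-spike advantage is real, but it does not carry over to this measurement. Her rule would send back a perfectly good lot.

The essential revision is the comparison group. She needs control mice injected with 8f from a trusted source and imaged with the same gratings at 30 Hz. In both groups she should extract each neuron's peak at its preferred stimulus and summarize each mouse by the 75th percentile over all neurons. Baseline estimation, neuropil correction and cell selection must be shared, or processing differences will be mistaken for differences between lots.

Any count of responding neurons should come from a one-way ANOVA at P < 0.01 for a stimulus-driven increase, since an old amplitude floor would penalize 8f again.

A good lot should overlap the 8f controls while sitting well below the 7f records. She should keep the lot on that result and query it only if it falls clearly below those controls.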